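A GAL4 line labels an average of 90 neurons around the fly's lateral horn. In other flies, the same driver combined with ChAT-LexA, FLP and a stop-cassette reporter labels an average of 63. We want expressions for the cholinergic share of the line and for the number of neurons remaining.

Let P count the parent cells. The intersection genotype labels S of these plus E outside cells, so its count is I = S + E. Therefore I/P = S/P + E/P, and P − I = (P − S) − E.

Reporting 70% or 27 remaining thus requires E = 0, which these counts cannot establish. E may be substantial, since transmitter intersections can total nearly 2P, although evidence is sparse.

Instead, detect ChAT transcripts in parent brains and divide double-positive cells by reporter-positive cells, making E zero by construction. Until then, report both counts separately.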